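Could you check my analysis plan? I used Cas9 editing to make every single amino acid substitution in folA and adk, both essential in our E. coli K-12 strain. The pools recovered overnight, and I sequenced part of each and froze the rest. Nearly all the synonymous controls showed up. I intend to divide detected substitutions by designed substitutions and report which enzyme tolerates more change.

Grow the pools further before comparing them. Defective variants can outlast recovery and disappear at different rates in each gene, so your counts may inflate tolerance unevenly. Revive the stocks and passage triplicate cultures at OD600 0.5 or below, transferring about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 generations at comparable depth per variant. Plot each gene's fraction of edits with fewer than about ten reads, and continue if either curve is still rising. Calculate detected over designed at one shared endpoint where both have flattened.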